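Zebrafish cells go on making new RNA through half an hour of digestion on ice, and some of it comes from stress genes roused by the procedure. Sequencing mixes those messages with the ones present beforehand, making the animal seem more stressed than it was.

We ask all users to remember that separating cells is itself a treatment, even when it looks gentle. Here is how that affects a typical fluorescence project.

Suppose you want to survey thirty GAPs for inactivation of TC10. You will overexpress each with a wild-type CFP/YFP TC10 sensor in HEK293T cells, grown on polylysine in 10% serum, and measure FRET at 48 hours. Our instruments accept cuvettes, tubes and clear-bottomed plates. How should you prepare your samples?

Cuvettes and tubes require freeing live cells, giving them a chance to change state. Trypsinization corresponds to the tissue digest, and TC10 activity to the RNA profile. However, where digestion adds signal, trypsinization is known to remove it, bringing this nearly fully active sensor down to baseline. Your real GAPs would be missed. Newly made RNA can be labelled and filtered out, but no correction recovers a decrease that had no room to occur.

Please bring GAP samples still attached in coated, clear-bottomed plates. Fix with 1% formaldehyde for 15 minutes, wash and cover with PBS. Include active and inactive mutant sensors, p190RhoGAP as a positive control and a sensor-free blank, plus live attached controls so that we can check the fixation. If you later screen activators (GEFs), trypsinize deliberately and look for a rise from the low baseline.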